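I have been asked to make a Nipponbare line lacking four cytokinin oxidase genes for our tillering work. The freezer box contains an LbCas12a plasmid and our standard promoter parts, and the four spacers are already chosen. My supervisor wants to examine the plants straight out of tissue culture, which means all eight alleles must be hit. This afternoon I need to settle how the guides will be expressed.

Above all, I must build every guide as its own hammerhead-crRNA-HDV unit and chain those units under a strong Pol II promoter separate from the one driving LbCas12a. I need both features to get close to eight disrupted alleles in most plants. Trusting the enzyme to split a compact array is tempting, but even with a dedicated promoter and ribozymes at both ends, I would expect only a minority of full knockouts. Not every lab finds this, so I will sequence all four loci and count the fully biallelic lines myself.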